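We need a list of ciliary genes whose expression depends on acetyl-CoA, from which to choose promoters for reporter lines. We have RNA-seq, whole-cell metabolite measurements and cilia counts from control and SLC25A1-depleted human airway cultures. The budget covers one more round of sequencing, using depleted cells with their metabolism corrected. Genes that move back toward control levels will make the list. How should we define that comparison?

The usual correction, ACSS2 plus acetate, assumes that acetyl-CoA sources are interchangeable, yet here it tends to worsen ciliation.

An extract reports total = citrate-derived + acetate-derived + other acetyl-CoA. ACSS2 increases the second term, so the total can rise with the first still depleted. If ciliary genes need the first, your list will miss them.

Therefore, replenish citrate. Express the importer SLC13A5 in depleted cells, verify uptake and partial ciliary recovery, then calculate each gene's response as log expression with citrate minus log expression with importer alone.

Distinct pools remain inferred, so check ACSS2 for harm in controls.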